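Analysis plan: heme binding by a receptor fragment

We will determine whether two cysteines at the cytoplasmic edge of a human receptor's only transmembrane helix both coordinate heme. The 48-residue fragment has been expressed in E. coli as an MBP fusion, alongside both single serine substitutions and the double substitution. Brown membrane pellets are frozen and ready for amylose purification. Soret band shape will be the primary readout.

Ligand assignment will wait until wild type has been examined in two detergents, because extraction can remove a thiolate ligand and mimic a mutation. We will begin with fresh Triton X-100 (1% for solubilization, 0.1% afterward), processing matched membranes in dodecyl maltoside (2%, then 0.2%). Buffer-corrected maxima near 370 and 450 nm will provisionally indicate bis-thiolate ligation. If only one condition retains them, all four constructs will be purified together in it. This sensitivity is sparsely documented and protein-dependent, so we will report both conditions whether or not they agree.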